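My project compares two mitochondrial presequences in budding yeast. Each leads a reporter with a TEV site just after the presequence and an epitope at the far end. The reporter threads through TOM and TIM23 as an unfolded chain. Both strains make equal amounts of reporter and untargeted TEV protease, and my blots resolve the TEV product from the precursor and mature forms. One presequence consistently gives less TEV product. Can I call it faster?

The standard reading treats the cleaved fraction as c = k_cut/(k_cut + k_import), and its weakness is the assumption that cutting ends at import. That can fail in peroxisomes, which take in folded cargo with bound partners and probably admit TEV along with its substrate. There you would have to image where the severed fragment ends up.

Your reporter, however, enters unfolded. A bound protease cannot accompany it through those channels, so import should protect it, and you can use your blots as planned.

1. Harvest both strains at the same growth stage and lyse them rapidly under denaturing conditions to prevent cutting in the extract.
2. Quantify the bands within the detector's linear range.
3. Calculate c as the TEV product divided by total reporter. Count the normally processed mature form as uncut by TEV, and check that little precursor has accumulated.
4. Compare (1 − c)/c, which estimates k_import/k_cut, across independent cultures.

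With protease levels matched and the site equally accessible in both constructs, the presequence giving less TEV product is the faster one.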